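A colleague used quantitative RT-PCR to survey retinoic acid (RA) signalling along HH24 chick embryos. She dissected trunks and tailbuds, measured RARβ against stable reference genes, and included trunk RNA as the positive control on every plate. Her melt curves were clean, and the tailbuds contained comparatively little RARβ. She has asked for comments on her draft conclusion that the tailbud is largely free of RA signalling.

The PCR appears sound, but the conclusion does not follow. At this stage the tailbud makes and responds to RA while expressing little RARβ. That is a property of the tissue, so it affects PCR just as it affects staining. Her trunk control validates the primers without establishing that the gene is sensitive to RA in tailbud cells.

She should rerun the cDNA for Crabp2, using primers that exclude Crabp1. This target carries DR1/DR2 response elements, unlike the DR5 element of RARβ, and reveals late tailbud activity.

She then needs a local control. Matched HH19-22 tailbuds should spend 24 hours in vehicle, 5 µM RAR and RXR antagonists, or 1-10 µM disulfiram to inhibit synthesis, with both genes measured afterwards. A fall in Crabp2 under both blocks would support its use. A rise with 100 nM all-trans RA would be helpful but insufficient alone.

Support for Crabp2 is mainly qualitative, which makes this check worthwhile. Until it is done, her draft should say only that tailbud RARβ expression is low.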